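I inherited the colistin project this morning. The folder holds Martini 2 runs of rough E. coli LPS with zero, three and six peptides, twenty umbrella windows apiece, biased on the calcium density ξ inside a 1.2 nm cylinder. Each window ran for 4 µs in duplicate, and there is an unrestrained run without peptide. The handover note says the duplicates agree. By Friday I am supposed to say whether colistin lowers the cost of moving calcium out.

What does that agreement buy me? Both duplicates could simply have frozen. Martini 2 headgroups and their water can lock up as calcium leaves, and more colistin means less has to leave. At one ξ, I could be comparing a glassy six-peptide patch with a mobile bare one, and get the sign wrong.

So mobility comes first. I'll take the last microsecond of every window and make separate averaged top-down density maps for calcium, core and headgroup water. Crisp water spots would worry me most, as LPS barely moves anyway. From those frames I also need each lipid A phosphate's RMSF, √⟨|x − ⟨x⟩|²⟩, averaged and plotted against ξ. A drop from the unrestrained baseline, together with sharper maps, gives each loading's onset.

Then I can fit F = k(ξ − ξ₀)² + c near the minima, reading lower k as easier removal only where all three remain mobile. If that leaves nothing, or k rises with freezing, Friday's answer is that I can't separate the two. I can't prove freezing is artificial, so I'll request atomistic runs with and without colistin.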